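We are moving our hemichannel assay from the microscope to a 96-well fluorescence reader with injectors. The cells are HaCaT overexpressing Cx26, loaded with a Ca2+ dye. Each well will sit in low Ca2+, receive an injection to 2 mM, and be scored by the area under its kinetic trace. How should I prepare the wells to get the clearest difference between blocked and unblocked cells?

The natural first move is to drop Ca2+ to 20 µM or so, to open more channels. In this line, however, a 20 µM start eliminates the slow wave that follows the injection spike. A reader integrates the same cellular response as a microscope, so it loses much of the difference you want. Give the wells 15 minutes at room temperature in 60 µM Ca2+, which keeps the wave. Read a baseline, inject to 2 mM, and follow each well for ten minutes, with validated blocker controls on every plate.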